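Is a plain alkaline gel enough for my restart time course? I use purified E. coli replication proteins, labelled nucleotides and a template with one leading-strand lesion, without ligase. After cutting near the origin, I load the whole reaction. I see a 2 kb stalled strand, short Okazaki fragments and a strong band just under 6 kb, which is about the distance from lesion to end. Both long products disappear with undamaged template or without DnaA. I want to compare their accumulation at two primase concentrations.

Yes, keep the alkaline gel and quantify the restart band directly. Subtract local background, stay within the imager's linear range, and normalise for loading. To compare numbers of molecules, divide each band's intensity by its length, assuming similar base composition. Then plot the ratio of restart strands to stalled strands against time for each primase concentration.

Extra precautions become necessary when restart is too rare to see and people enrich gapped daughters by their resistance to restriction enzymes. Lagging-strand daughters can survive a cut about 20 nucleotides past the lesion, so that approach needs sites spread out to roughly 85 nucleotides, followed by identification of the surviving strands.

Your restart strand is already visible in the whole reaction, well separated from the Okazaki fragments. You are not selecting anything by resistance, so resistant contaminants cannot inflate the measurement. You also have the right controls, showing dependence on both damage and origin firing. Adding an enrichment would cost material and discard daughters with short gaps, which could distort your comparison.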